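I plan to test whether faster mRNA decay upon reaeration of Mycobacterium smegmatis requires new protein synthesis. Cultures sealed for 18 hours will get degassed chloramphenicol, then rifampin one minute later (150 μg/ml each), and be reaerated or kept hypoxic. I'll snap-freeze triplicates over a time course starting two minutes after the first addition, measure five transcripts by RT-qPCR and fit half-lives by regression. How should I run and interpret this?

Let's start with what chloramphenicol does to our measurement. It stops protein synthesis by stalling elongating ribosomes, which can shield transcripts from nucleases. At 150 μg/ml, that could plausibly lengthen half-lives severalfold, enough to rival the oxygen effect. Both arms get the drug, but we can't assume it cancels, because translation differs between hypoxic and reaerated cells. Slow decay after reaeration could therefore mean either that a new protein is needed or that stalled ribosomes protect the RNA.

Next, do the drugs act before oxygen arrives? Leaks during injection could start recovery early and erase our contrast. That is manageable with degassed solutions, gas-tight syringes and a methylene blue indicator bottle. We should also confirm by label incorporation that translation stops within our short pretreatment.

So we draw four arms: hypoxic and reaerated, each with chloramphenicol or degassed vehicle, all receiving rifampin. We reaerate at a fixed time after both additions and sample hypoxic cells from separate sealed bottles. We sample densely for the first few minutes, then extend to roughly 30–60 minutes for the stabilized arms. We normalize to stable rRNA or a spike-in and fit the initial log-linear decline, excluding any rifampin lag or late plateau.

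We should expect chloramphenicol itself to lengthen half-lives, so the informative comparison is reaerated versus hypoxic within each drug condition. The likeliest outcome is that reaeration still speeds decay, since a response within minutes, with transcription blocked, points to existing machinery. That would show that new protein is unnecessary for at least part of the acceleration, although the half-lives would not be physiological. If the acceleration shrinks or vanishes, we cannot conclude that new protein is required. We would then repeat with a mechanistically different inhibitor, such as puromycin, which releases ribosomes and may bias decay the other way.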